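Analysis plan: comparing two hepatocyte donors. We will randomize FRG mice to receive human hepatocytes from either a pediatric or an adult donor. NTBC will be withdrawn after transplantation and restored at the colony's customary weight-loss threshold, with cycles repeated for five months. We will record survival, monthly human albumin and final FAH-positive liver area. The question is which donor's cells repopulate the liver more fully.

Weight is a useful rescue signal only if it warns of liver injury in time. Unquantified observation suggests it does this poorly in moribund FRG rats, and most human-grafted rats die within five months on weight-triggered cycling. They call for retrorsine and scheduled low-dose NTBC. Our recipients are mice, in which conventional cycling supports survival and extensive repopulation. We will therefore retain the customary threshold, report deaths by donor, analyze log albumin with a mixed model allowing for repeated measurements, and compare FAH-positive area with each mouse as one observation.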